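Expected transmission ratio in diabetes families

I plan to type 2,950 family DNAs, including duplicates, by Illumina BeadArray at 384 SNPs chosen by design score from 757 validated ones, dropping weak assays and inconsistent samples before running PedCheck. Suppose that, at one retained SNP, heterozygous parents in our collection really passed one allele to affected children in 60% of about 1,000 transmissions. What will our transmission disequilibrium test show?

BeadArray genotyping reads each SNP through its own allele-specific oligonucleotides and bead address, averaging many beads and clustering the genotypes separately for each locus. Could running 384 assays together cause enough miscalls to distort transmission? Assays that multiplex badly usually give weak signals or poor clusters, and you are dropping those. Retained assays typically have error rates well below 1%, comparable to single-SNP methods, and your duplicates and PedCheck would expose a substantially worse one. The remaining errors might shift a handful of transmissions, whereas erasing this signal would require about 100 to switch in the same direction.

Your test should therefore show about 600 transmissions against 400 non-transmissions, or 60%, a ratio of 1.5. The statistic is (600 − 400)²/1,000 = 40 on one degree of freedom, giving P of roughly 3 × 10⁻¹⁰, with a 95% confidence interval of about 57–63%. That is clear overtransmission, comfortably passing the Bonferroni threshold of 1.3 × 10⁻⁴ for 384 SNPs.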